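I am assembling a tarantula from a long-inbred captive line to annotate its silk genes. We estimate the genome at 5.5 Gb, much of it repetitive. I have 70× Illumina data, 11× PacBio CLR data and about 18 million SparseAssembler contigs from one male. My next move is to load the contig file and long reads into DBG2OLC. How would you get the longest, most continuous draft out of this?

Filter the contigs by depth and length before loading them. Make a scatter plot of the two, and take the ridge formed by long contigs as single-copy depth, which will lie below your nominal 70×. Start by accepting contigs over 300 bp at 50% to 150% of that depth. Try a lower floor too, since your male's X-linked contigs will sit near half depth.

DBG2OLC matches long reads through shared contigs. With the complete file, collapsed repeats suggest false matches, while erroneous and tiny fragments add noise. Be prepared to lose the great majority of contigs and over a third of their bases. That sequence can return through the long reads, so the draft can gain both length and continuity.

Next, run reads of 1 kb or more with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. This approach has had little testing, so repeat with unfiltered contigs, using `LD 0`, and compare N50 and total size. Build the consensus with the matching contig set, polish, and check BUSCO and short-read mapping before annotating.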